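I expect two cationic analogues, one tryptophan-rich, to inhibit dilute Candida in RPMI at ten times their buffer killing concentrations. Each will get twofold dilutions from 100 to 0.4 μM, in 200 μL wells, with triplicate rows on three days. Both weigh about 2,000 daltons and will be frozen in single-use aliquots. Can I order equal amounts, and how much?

Repeated thawing won't be a problem with single-use aliquots. Your forecast does apply one correction to unlike peptides, which can mislead when it determines the dose. A tryptophan-rich analogue may inhibit at its buffer value, probably helped by salt tolerance, while a less hydrophobic one needs thirty times its own.

That could happen here, but your series is fixed. You will pipette the same quantities wherever inhibition appears, so the forecast never enters the order.

Calculate as usual. The top well holds 20 nmol, and a whole twofold row consumes about 40 nmol. Nine rows take 360 nmol, or roughly 0.7 mg. Order 1 mg of each, specified as net peptide, and divide it among the three days.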